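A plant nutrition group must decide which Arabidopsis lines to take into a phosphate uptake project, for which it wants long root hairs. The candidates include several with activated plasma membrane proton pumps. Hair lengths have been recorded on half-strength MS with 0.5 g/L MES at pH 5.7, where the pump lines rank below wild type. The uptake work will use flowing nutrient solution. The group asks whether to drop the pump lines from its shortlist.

The shortlist depends on whether that ranking holds beyond the plate, so consider how it arises.

Hair length is mean growth rate multiplied by growth duration. Activated pumps can speed early growth, but they also acidify the agar, and on weakly buffered plates the hairs stop sooner. Thus:

Observed difference = difference at equal external pH − extra shortening from acidified medium.

The last term depends on buffering. MES has a pKa near 6.1, and its unprotonated fraction is 1/(1 + 10^(pKa − pH)). This falls from 0.28 at pH 5.7 to 0.07 at pH 5.0, where even wild-type hairs are shortened. Over that range, 0.5 g/L MES (about 2.5 mM) absorbs only about 0.5 mmol of protons per litre, while 10 mM absorbs four times as much. Raising the buffer shrinks the last term and can change the sign of the observed difference. The procedure follows from this.

1. Per litre, combine 2.165 g MS salts, 10 g sucrose and either 0.5 g or 1.95 g anhydrous MES, counting any in the salts.
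2. Set pH 5.7 with KOH, preferably match potassium, add 8 g agar and autoclave.
3. Grow all candidates and wild type on both media. Add wild type at pH values from 5.7 to 5.0 to gauge the acid penalty.
4. At three days, measure several hundred hairs per group and average by seedling.
5. Compute D = candidate mean − wild-type mean for each medium. Test D(strong) − D(weak), which is the genotype-by-buffer interaction.
6. Check whether roots still acidify the stronger medium, since 10 mM is not an established optimum. If they do, try more MES while watching wild-type growth.

Keep any line whose deficit becomes an advantage. Flowing solution carries acid away, so the original plates could reject a useful candidate. Confirm its hair length in that solution and measure phosphate uptake directly.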